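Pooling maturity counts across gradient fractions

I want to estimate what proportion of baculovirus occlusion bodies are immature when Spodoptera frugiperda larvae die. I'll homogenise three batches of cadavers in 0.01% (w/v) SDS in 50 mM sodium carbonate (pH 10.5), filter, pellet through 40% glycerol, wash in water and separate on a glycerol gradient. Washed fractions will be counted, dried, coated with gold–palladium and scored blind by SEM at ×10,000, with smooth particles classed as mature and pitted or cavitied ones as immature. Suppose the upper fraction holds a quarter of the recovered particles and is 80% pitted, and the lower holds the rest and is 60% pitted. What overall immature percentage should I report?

We can do the pooling first. Weighting each fraction by its share of particles gives 0.25 × 80% + 0.75 × 60% = 65% pitted. To call that 65% immature, we need the pits to have been there when the larvae died.

Could extraction have made them? We might suspect the SDS, but 0.01% is low, and intact occlusion bodies routinely tolerate ten times that near neutral pH. On its own, it is unlikely to matter much.

The buffer it comes in is a different matter. Occlusion bodies are built to dissolve in the alkaline caterpillar midgut, and 50 mM carbonate at pH 10.5 is close to what we would use deliberately to release their virions. Polyhedrin starts dissolving within minutes under such conditions, and larval proteases and detergent can help it along. Tissue may lower the pH somewhat, but we cannot rely on that throughout homogenising and filtering. Partly dissolved mature bodies will show pits and cavities where virions have escaped, which is exactly our definition of immaturity.

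How much would it take? Purely as an illustration, if 30% were truly immature, etching half the mature bodies would give us 65%. Damage on that scale is quite plausible here. Meanwhile, fragile immature bodies may dissolve altogether and drop out of the count, so 65% is not even a secure upper limit. Later washing cannot undo either effect, and all three batches would share the bias.

We should therefore report no immature percentage from this preparation, only that 65% of recovered particles were pitted after alkaline extraction, probably an overestimate of natural pitting. We should extract fresh cadavers in water or neutral buffer, keeping the dilute SDS if needed, and process a portion of the same material in carbonate to measure the artefact. We can then apply the same weighting to the neutral preparation's counts.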